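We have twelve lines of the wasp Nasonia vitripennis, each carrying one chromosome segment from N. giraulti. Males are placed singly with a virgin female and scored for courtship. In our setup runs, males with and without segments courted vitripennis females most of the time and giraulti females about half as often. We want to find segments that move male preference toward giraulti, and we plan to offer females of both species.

Model courtship probability as a line's vigor times its acceptance of the female: p = v × a. If redundant cues hold donor acceptance at zero, overriding one leaves p at zero, and screening needs an intermediate target such as F1 females. These males already court giraulti appreciably, so changes in acceptance can show. Use both pure species as planned.

Within each line, p(giraulti) − p(vitripennis) = v × [a(giraulti) − a(vitripennis)]. Low vigor shrinks this difference but cannot change its sign. Look for positive differences, using Fisher's exact test with Holm correction.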